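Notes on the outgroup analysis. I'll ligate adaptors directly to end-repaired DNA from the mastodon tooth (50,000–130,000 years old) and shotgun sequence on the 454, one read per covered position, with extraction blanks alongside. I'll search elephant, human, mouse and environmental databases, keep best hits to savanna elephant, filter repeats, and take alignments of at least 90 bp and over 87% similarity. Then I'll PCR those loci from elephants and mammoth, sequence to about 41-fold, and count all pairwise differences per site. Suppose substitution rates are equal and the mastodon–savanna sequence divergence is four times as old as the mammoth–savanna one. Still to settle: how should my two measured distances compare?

Consider what one of your mastodon molecules has been through. Over tens of thousands of years it has broken into short pieces, and some cytosines, especially in single-stranded ends, have become uracil. End repair copies uracils in 5′ overhangs as adenines, and amplification makes the changes permanent. You read them as confident C-to-T and G-to-A differences, with no second read to contradict them. Your blanks stay clean because the damage is in authentic mastodon DNA, and your similarity filter admits about eleven mismatches in 90 bases.

The mammoth molecules are damaged too, but their 41-fold consensus largely outvotes scattered lesions, provided the PCRs start from several templates. The error therefore falls mainly on the mastodon side.

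Is it large enough to matter? As a rough estimate, mammoth and savanna elephant differ at 0.5–0.8% of nuclear sites, putting the true mastodon distance at 2–3%. Damage plus single-read 454 error could plausibly add 0.5–1.5 percentage points, which is a substantial fraction of the signal. Mismapped paralogues could add a little, although your length and repeat filters should keep them minor. The 87% cutoff works the other way, but it lies too far from the expected divergence to cancel the excess.

You should expect the measured mastodon–savanna distance to be more than four times the mammoth–savanna distance, roughly five to six times, depending on preservation. That excess would not indicate an older split or faster mastodon evolution. Check for surplus mastodon-specific C-to-T and G-to-A changes near read ends, then recompute both distances using transversions only, excluding homopolymer indels. The ratio should move back towards four, though with more sampling noise. Uracil-removing treatment or independent PCR of some mastodon loci would confirm the cause. The single reads remain useful for assigning ancestral states at sites that vary among the elephants and mammoth.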